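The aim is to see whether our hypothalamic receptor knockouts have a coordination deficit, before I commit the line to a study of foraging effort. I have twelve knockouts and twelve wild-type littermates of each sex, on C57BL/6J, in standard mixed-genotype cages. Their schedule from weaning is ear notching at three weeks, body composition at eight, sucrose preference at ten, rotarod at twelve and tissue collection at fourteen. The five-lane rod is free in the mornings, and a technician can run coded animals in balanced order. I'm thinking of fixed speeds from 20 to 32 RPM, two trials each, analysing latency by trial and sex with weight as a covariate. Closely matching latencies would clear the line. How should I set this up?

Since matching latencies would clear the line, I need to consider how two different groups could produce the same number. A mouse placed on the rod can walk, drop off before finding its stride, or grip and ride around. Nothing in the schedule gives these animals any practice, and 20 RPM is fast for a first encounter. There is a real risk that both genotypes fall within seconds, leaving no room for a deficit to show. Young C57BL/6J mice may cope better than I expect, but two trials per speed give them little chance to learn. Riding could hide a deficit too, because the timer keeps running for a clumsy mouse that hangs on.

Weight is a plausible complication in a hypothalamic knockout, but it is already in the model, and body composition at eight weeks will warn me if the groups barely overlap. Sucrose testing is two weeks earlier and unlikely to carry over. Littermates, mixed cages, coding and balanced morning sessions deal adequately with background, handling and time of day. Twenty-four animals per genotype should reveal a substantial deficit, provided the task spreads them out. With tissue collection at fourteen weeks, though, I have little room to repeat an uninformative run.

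Before changing the task, I should ask which routes to a false match would be invisible in the results. Universal early falls would show in the wild-type times, and riding can be seen and scored. Practice that let impaired mice catch up would be harder to spot, but the schedule settles that, since nothing before week twelve is a motor test. These animals meet the rod fresh, and a demanding first encounter across several speeds is a reasonable way to expose poor coordination.

I'll keep the fixed speeds from 20 to 32 RPM, with two trials each and the usual rests. The technician will run coded mice in balanced order and stop the clock at a fall or the first full passive rotation. I'll analyse by trial and sex with weight as planned. If controls stay on long enough for a difference to show, and latencies match with a narrow confidence interval, I'll record no detectable rotarod deficit and clear the line.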